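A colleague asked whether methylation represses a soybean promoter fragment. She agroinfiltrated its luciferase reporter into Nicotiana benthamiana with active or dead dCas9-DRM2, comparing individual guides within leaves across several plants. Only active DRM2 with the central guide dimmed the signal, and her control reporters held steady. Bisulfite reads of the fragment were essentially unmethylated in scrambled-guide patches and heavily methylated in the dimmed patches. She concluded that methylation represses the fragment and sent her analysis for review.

Read the methylation level in the scrambled-guide patches first, because it tells you whether DRM2 had room to act. A leaf may methylate an incoming reporter on its own, hiding any response to added methylation and making targeted demethylation with TET1 necessary. Her fragment was essentially unmethylated at baseline, so that did not happen here. The methyltransferase was the right tool, and her reading stands.

She should finish with the ordinary analysis. For each plant, she should take the central-guide signal over the scrambled-guide signal with active DRM2, then divide by the matching ratio with dead DRM2. She can test the logarithms against zero and report the estimate with its confidence interval. For a methyltransferase, a ratio below one indicates repression.

The unchanged signal with dead enzyme argues against obstruction by bound dCas9, and the bisulfite reads confirm that editing occurred. The ineffective guides should be reported separately, and they are consistent with editing being local. I would accept the conclusion for this fragment in the leaf assay without further infiltrations.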